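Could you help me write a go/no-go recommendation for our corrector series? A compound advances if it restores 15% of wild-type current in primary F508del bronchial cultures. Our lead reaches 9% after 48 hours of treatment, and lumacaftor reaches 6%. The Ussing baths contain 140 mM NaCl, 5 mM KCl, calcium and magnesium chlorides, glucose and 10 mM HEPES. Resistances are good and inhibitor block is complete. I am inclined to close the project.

A no-go written today could discard a compound that meets your threshold. Your bath lacks phosphate, and under that condition lumacaftor-rescued current can be roughly 2.5- to 4-fold lower. Wild-type current holds steady, so the loss passes straight into your percentage. Good resistance and complete block cannot reveal it, and phosphate in the growth medium does not prevent it.

Base the recommendation on a new run.

1. Supplement both chambers with 1.24 mM K₂HPO₄ plus 2.4 mM KH₂PO₄. These provide 4.9 mM potassium, replacing nearly all your KCl. Store calcium and phosphate separately, adjust the mixed solution to pH 7.4 at 37°C, and make sure it stays clear.
2. Retain apical sodium, without which phosphate gives no benefit. Use amiloride against sodium channel current and sodium gluconate for any chloride gradient.
3. Run lead, lumacaftor, vehicle and wild-type inserts in the same solutions. From the CFTRinh-172-sensitive currents, calculate 100 × I(corrected)/I(wild-type), and display vehicle alongside.
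4. Include matched phosphate-free inserts, balancing potassium, chloride and pH. Expect a with-to-without ratio above one for corrected cells and around one for wild-type.
5. For a preview, add pH-matched phosphate to the apical side in your existing bath. Allow about ten minutes, then apply CFTRinh-172 to distinguish extra CFTR current from phosphate transport current.
6. Judge the lead on the remeasured value, after checking which buffer was used to set the 15% threshold.

Please do not simply multiply the 9%. The size of the effect depends on the cells and protocol, and your lead may differ from lumacaftor. Support for the effect is still limited, involves phosphate above plasma levels, and says nothing certain about clinical benefit, which makes step 4 important. Meanwhile, tell the team that 9% is a probable underestimate relative to phosphate-containing solutions and that the decision is pending.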